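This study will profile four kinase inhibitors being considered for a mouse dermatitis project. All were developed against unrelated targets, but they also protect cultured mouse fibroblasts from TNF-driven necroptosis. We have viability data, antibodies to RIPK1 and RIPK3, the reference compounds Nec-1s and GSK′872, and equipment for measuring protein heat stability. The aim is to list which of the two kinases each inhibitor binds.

RIPK3 assignments will rest on recombinant protein. GSK′872 binds and inhibits the purified kinase, but in a cellular thermal shift assay (CETSA) its curve is expected to overlap with vehicle, even at 20 µM. It therefore cannot validate a negative cellular result.

1. We will mix 6–12 µg of each mouse kinase domain with SYPRO Orange in 25 µl and heat from 25 to 80 °C at 1 °C per minute. Compounds will be diluted threefold from 30 µM. The RIPK3 control will be 30 µM GSK′872.

2. Traces will be cut after their peaks and fitted with a Boltzmann sigmoid to obtain the melting temperature, Tm. Shifts from vehicle will be fitted against concentration C as ΔTm = ΔTmax × C/(K + C). K is an apparent affinity and may exceed the enzymatic IC50 more than tenfold.

3. We will confirm by ADP detection, incubating 10 nM RIPK3 or 200 nM RIPK1 with 10 µM ATP for four hours. Complete RIPK3 inhibition will be defined by 1 µM GSK′872.

4. Cellular RIPK1 engagement will be tested by CETSA, with Nec-1s as the control. Cells will receive 20 µM compound for one hour, followed by three minutes at 44–52 °C and blotting of the soluble fraction.

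5. A compound that neither shifts nor inhibits purified RIPK3 will be listed as probably sparing its kinase domain, provided GSK′872 does both. Loss of cellular phospho-RIPK3 will not count as binding, since upstream RIPK1 inhibition also causes it.

The missing cellular shift is unexplained and rests on limited western blot evidence, so we will check it across 49–57 °C, recentering on our vehicle curve. Absent shifts will be recorded as uninformative. Any ligand that reproducibly shifts cellular RIPK3 will be followed up as a possible control.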